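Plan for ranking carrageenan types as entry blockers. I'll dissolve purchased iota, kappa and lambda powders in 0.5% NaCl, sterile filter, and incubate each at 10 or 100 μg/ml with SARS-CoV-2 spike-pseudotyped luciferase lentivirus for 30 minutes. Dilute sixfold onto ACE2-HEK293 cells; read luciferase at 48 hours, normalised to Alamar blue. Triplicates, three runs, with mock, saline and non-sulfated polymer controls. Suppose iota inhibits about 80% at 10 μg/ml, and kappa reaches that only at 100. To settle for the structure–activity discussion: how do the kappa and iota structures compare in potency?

The luciferase signal reports the activity of whatever was in each bottle, so the accounting starts with the seaweed. Commercial carrageenans are extracts named for their predominant repeat unit. Kappa preparations commonly contain iota units, both as separate chains and within hybrid chains, at levels from a few percent to well over ten percent. Dissolution and filtration will not reliably remove them.

That is enough to matter. If the kappa powder contains 10% iota, a 100 μg/ml solution supplies 10 μg/ml of iota, exactly the dose that gives 80% inhibition. Pure kappa could then be inactive and the result would look the same. Iota segments within hybrid chains may be less effective than long iota chains, but even a partial contribution would distort the comparison. Saline, non-sulfated polymer and viability controls cannot reveal this.

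Material can also be left behind. Kappa dissolves incompletely without heating, particularly when the powder carries potassium, and microgels are retained by sterile filters. This could lower its delivered dose and enrich the filtrate in more soluble, more sulfated chains. Heating to about 70–80 °C and measuring carbohydrate after filtration should make this a minor uncertainty. The subsequent sixfold dilution applies equally to all samples and preserves their dose ratio.

The result would show that the iota product is roughly ten times as potent as the kappa product at this one effect level. It would not establish a tenfold difference between the structures, or that kappa units inhibit at all. Iota is probably the more active structure, and its presence could explain most or all of the kappa result. Resolving this requires proton NMR of the filtered preparations, including lambda, followed by full dose–response curves plotted against actual iota content, ideally alongside kappa verified to be essentially free of iota.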